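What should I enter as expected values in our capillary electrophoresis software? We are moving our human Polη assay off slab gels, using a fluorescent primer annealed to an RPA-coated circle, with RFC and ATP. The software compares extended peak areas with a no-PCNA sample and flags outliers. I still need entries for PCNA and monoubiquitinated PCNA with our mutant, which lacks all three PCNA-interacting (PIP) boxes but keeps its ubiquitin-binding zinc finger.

**Best answer:** Enter "below one" for both. Calculate the area of peaks beyond a fixed length as a fraction of total primer signal, then divide by that mutant's no-PCNA fraction.

A window centered on one would flag good protein. The loaded clamp appears to obstruct the primer end, and this mutant cannot overcome it. Ubiquitin brings no rescue, because stimulation through the zinc finger takes at least one PIP box.

Only qualitative gel evidence supports this, so establish cutoffs from repeat runs of verified batches, with wild-type stimulation confirming loading.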